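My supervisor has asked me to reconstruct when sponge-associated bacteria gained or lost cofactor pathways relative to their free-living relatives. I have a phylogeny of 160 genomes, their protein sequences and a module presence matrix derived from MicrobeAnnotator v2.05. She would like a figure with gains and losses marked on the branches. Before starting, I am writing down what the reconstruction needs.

Ordinarily I would feed the matrix straight into an ancestral state model, but that would turn annotation errors into evolutionary events. This annotator lets through any hit to a KOfam profile without a threshold, so worthless matches could become apparent gains or ancient pathways.

Above all, then, I must purge every KO that has no numeric threshold in our release's metadata, whatever its source label. I lack the profiles' training sequences for rescoring, so dependent modules will be marked unassessed and left out of the reconstruction.

False losses are my other worry, because divergent symbiont proteins can miss valid thresholds. After keeping the passing hits, I will search the leftover proteins without filtering. Each gets a KO only if all its hits with e-value ≤ 1e-5 and score ≥ threshold/2 share that KO.

I will rebuild completeness from the lowest-e-value accepted hit per protein and reconstruct both the old and new matrices. Those relaxed cutoffs are not proven optimal, so events resting on one call need alignment, domain and neighborhood checks.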